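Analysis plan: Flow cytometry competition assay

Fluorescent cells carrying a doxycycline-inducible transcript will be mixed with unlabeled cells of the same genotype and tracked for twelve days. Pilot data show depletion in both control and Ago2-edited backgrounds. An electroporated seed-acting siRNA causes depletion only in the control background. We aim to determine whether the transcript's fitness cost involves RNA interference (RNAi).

Vector-expressed hairpins can retain seed activity after Ago2 loss even when directly delivered siRNAs lose theirs. We will therefore induce two known seed-acting shRNAs and a scrambled hairpin using matched vectors, selection and timing. After confirming expression, we will normalize depletion to each background's negative controls. Continued depletion by the transcript will weigh against RNAi only if editing rescues both shRNAs. Otherwise, we will report Ago2 as dispensable here and RNAi as unresolved. Because other groups' findings vary, we will check for this mismatch by electroporating the siRNA in parallel.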